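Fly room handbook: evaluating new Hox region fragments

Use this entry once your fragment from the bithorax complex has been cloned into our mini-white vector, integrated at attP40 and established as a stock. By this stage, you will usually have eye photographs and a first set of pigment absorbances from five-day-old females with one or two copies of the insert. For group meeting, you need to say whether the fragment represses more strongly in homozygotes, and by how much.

1. **Obtain the same vector, without a fragment, at attP40.** This matters most. Depending on the site, mini-white homozygotes can make far more than double the heterozygous pigment, so a fragment line that merely doubles may be strongly silenced. Baseline data are sparse, so measure ours yourself.

2. **Collect both zygosities of both lines together.** Use five-day-old females throughout, because age and sex affect eye color.

3. **Extract replicate pools of 30 to 50 heads.** Pale genotypes need this much material, and readings near background make ratios unreliable.

4. **Divide empty vector pigment by fragment pigment within each zygosity.** These two repression indices show repression when above 1 and activation when below 1.

5. **Score pairing-sensitive silencing (PSS).** Use (fragment het / fragment hom) / (empty het / empty hom), where het and hom are heterozygote and homozygote pigment. This removes the reporter's own response to a second copy. A doubling against a sixfold control increase would score 3. Carry through all four errors, and call PSS only when the score is clearly above 1.

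6. **Show all four readings and both indices.** The score alone hides which zygosity changed. If the control is missing, show the readings and mark the score undetermined. Paler homozygotes are qualitative evidence of PSS, but darker ones do not rule it out.

7. **Cross both lines to a Polycomb mutant.** Only the fragment line should darken if its repression depends on Polycomb. Recover insert homozygotes too, as single-copy flies may not change.

8. **Repeat at other sites with their own empty vectors.** A real element can be inactive at one position. Random insertions will not serve, because they have no control at the same position.

9. **Test mutant fragments at two or more sites with strong PSS.** Effects that recur are less likely to be local peculiarities.

10. **Limit conclusions to the adult eye reporter.** Function within the bithorax complex requires separate experiments.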